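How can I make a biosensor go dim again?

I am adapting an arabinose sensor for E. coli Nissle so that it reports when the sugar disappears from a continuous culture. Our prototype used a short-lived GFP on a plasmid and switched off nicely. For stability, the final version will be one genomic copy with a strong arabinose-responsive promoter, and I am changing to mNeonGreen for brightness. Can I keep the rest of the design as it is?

Put the slow ASV degradation tag on the integrated mNeonGreen, whichever ssrA tag the prototype used. A plasmid makes enough protein to stay visible with AAV or LVA. With one gene copy, either can make a fully induced sensor look blank, most likely by removing the protein before it lights up.

You need less help from the tag anyway. Tagging affects mNeonGreen more than many other fluorescent proteins, so expect ASV to bring its half-life to about an hour, at a cost of somewhat under half the brightness.

This guidance comes from Salmonella and reports are inconsistent, so test it in Nissle. Integrate an untagged copy at the same position in a second strain, and compare both with plain cells. Halt translation using chloramphenicol plus spectinomycin, assuming no resistance, and measure every ten minutes over three hours. Using background-subtracted fluorescence per unit optical density, see when the tagged-to-untagged ratio reaches half its starting value.

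Then wash out arabinose under your real culture conditions and confirm that the sensor dims. Keep ClpXP intact, because ASV depends on it.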